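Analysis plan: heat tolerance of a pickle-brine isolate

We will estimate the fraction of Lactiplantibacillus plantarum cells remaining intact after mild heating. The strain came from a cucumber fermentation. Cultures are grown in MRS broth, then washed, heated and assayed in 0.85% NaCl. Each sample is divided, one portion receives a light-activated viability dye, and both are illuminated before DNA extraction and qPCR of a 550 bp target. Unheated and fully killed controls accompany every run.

A hasty report would equate intact cells with cells able to grow, or quote small losses too precisely. Killing half the population moves Ct by just one cycle, so modest losses will be given as ranges and compared with colony counts.

The dye treatment itself needs no redesign. Propidium monoazide leaves substantial dead-cell signal when used in several-molar salt on organisms such as Halobacterium, whose protein S-layer also appears to restrict access. That situation calls for a reduced-salt sucrose buffer and EDTA spheroplasting. Our isolate came from brine, but it is a walled bacterium that meets the dye in roughly 0.15 M NaCl. We will therefore use the ordinary bacterial protocol with our existing long target.

For each pair, we will subtract the undyed Ct from the dyed Ct to obtain ΔCt. After confirming efficient amplification, we will estimate the intact fraction as 2^−(ΔCt − unheated ΔCt). Unheated controls should lie near zero. Killed controls will define the background, and samples indistinguishable from them will be reported as below the measurable limit.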